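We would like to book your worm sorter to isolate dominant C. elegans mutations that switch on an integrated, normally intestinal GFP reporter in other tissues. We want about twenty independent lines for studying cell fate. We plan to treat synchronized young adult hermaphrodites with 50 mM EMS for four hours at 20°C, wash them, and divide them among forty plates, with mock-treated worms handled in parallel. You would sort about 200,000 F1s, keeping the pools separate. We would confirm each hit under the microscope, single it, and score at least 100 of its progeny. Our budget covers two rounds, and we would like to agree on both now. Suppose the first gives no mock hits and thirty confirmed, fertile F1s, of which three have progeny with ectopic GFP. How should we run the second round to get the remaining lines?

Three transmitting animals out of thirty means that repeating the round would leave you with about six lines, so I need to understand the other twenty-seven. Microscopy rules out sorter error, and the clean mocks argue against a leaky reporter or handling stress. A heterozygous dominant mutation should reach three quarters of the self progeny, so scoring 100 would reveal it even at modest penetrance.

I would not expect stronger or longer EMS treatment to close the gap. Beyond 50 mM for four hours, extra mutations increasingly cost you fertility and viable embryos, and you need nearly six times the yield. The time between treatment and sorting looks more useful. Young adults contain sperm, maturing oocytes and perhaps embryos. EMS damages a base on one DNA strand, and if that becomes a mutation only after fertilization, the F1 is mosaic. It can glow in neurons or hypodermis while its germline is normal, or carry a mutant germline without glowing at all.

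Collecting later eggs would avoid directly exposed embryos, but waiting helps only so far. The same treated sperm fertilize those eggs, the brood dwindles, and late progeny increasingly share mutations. Could we add the time at the other end, so that the damage becomes a mutation before fertilization? That requires DNA replication, and a young larva's germ cells have many divisions ahead of them before they make gametes. A mutation fixed during those divisions would reach every cell of the F1, so an animal that glows should also transmit. By L4, the cells that will make sperm are already entering meiosis, so moving back just one stage risks leaving part of the problem.

The cost is that a mutant germ cell can multiply and give several sibling hits. Your forty separate pools let you manage that, provided you count only one line per pool as independent.

I would read the twenty-seven as probable mosaics and book the second round as another F1 sort, this time giving the same EMS treatment to synchronized larvae at about L2. Confirm the hits and score their progeny as before. I cannot promise all seventeen lines, but I expect a much larger share of hits to transmit.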